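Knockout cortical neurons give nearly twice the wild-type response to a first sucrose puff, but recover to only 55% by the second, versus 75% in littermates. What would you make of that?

My first reading is a larger readily releasable pool whose refilling hasn't scaled up fully. In wild-type units, the knockout recovers about 1.1 pools (55% of 2) against 0.75, so it actually restores more charge despite the lower percentage. I wouldn't call that a replenishment defect yet.

I'd separate four possibilities:

1. There are more synapses or more primed vesicles per synapse. Count synaptic puncta and normalize pool size to them. Extra synapses alone should leave true fractional recovery unchanged, so altered priming would explain both findings more readily.

2. The quanta are larger. Measure miniature charge and express the pool in vesicles. If the difference disappears, look at receptors or vesicle filling.

3. Depletion differs between genotypes. Incomplete depletion in wild types would both underestimate their pool and inflate recovery, so the knockout may simply release more readily. Compare 250 mM, 500 mM and 1 M sucrose, using transient charge above the plateau and good series resistance compensation.

4. Series resistance rises between puffs. Sucrose itself can raise it, cutting the driving force for the second response, and the knockout's larger currents would lose proportionally more. Measure it just before each puff. If it rises, see whether shrinking the currents with a partial receptor block narrows the recovery gap.

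Then measure recovery at roughly 3, 10, 30 and 60 s across at least three cultures, plotting absolute and fractional values. With stable access, a longer time constant supports slower pool turnover, whereas a low plateau suggests rundown or limited vesicle supply.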